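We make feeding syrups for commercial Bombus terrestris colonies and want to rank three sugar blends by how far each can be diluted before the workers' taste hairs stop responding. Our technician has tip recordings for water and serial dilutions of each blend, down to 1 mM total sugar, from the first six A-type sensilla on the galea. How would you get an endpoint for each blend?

Galeal hairs 4–6, counted from the tip, fire more to water than hairs 1–3, in spikes inseparable from the main sugar neuron's. Solutes suppress that firing, so it can return as you dilute and make a weak syrup seem active. Subtracting water or adding a position term assumes a steady background and can hide real responses instead.

Use just hairs 1–3 from every worker, taking each blend's endpoint as the greatest dilution significantly above water after multiplicity correction. This pattern is not widely confirmed, so inspect your water recordings by position before ranking anything.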